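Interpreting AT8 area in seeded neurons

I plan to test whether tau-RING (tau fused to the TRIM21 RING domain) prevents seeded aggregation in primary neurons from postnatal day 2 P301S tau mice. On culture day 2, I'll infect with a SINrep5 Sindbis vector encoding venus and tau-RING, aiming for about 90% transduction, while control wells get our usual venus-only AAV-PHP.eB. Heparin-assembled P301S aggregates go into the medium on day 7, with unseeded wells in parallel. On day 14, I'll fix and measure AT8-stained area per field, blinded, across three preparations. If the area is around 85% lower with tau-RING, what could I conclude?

AT8 area falls if neurons contain fewer aggregates, but it also falls if there are fewer neurons. That matters here because SINrep5 is a cytopathic Sindbis replicon. It suppresses host protein synthesis within hours and typically kills cultured neurons within a few days, whereas AAV is well tolerated for weeks. With 90% transduction on day 2, most neurons will be dead or dying when seeds arrive on day 7, and few will remain by day 14.

Only the tau-RING wells receive Sindbis, so cell loss alone could produce an 85% drop. Blinding and replication will not correct that, and unseeded wells have too little AT8 signal to reveal it. Normalising to survivors would mainly measure untransduced cells.

Deliver tau-RING in AAV-PHP.eB at a dose matched to the venus control, ideally include an inactive RING version, and report NeuN counts alongside AT8 area per neuron.

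From the present design, you could not conclude that tau-RING prevents aggregation. The reduction would most likely reflect neurons killed by the vector.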